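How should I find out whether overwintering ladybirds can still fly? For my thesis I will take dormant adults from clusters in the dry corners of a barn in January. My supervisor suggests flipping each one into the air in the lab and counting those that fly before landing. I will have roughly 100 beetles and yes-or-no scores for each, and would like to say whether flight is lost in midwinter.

Any ladybird that flies has answered your question, but one that drops has not. The darkling beetle Luprops tristis ignores tossing when fully dormant and still flies en masse from a wet tile. Whether that carries over to ladybirds is unsettled, particularly if they tolerate wetness or are in true diapause, so make a direct comparison.

Use three groups of about 20. Toss one. Put another on an earthen tile standing clear of the walls of a plastic tray, with water half covering the tile and surrounding its exposed surface. Put the third on a dry tile. Fit the same slippery barrier to both tiles, and match handling, light, temperature and waiting time. Choose a cutoff well beyond the slowest takeoff in a pilot.

Keep tossing if it works as readily. Use the wet tile if it alone works, or either tile if both work equally well. Report fliers out of those tested, scoring the others as showing no flight. If everything fails, check the setup with active ladybirds and dissect before claiming that the muscles have degenerated.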